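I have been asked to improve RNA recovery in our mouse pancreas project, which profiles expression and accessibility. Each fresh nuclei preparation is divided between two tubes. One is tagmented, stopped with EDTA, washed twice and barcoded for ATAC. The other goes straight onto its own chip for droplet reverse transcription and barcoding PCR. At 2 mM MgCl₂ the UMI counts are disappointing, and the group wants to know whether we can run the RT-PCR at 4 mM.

Tagmented nuclei can apparently carry Tn5 and free adapters through an EDTA stop and washing. That matters when those same nuclei are lysed and reverse-transcribed in the droplet that barcodes their ATAC fragments. Extra magnesium then improves RNA yield but lowers the fraction of reads in peaks, probably because revived Tn5 cuts released DNA and adapters prime stray products. In that design I would use 4 mM MgCl₂ together with 1 µM unamplifiable decoy duplex and 0.5 µM of a 3′-blocked oligonucleotide complementary to the adapter.

Our preparation, though, is divided before tagmentation. The nuclei entering RT-PCR have never met Tn5 or its adapters, and the ATAC nuclei never meet the RT mix. A decoy would have no transposase to catch, and this magnesium change cannot reach the accessibility library.

So I will do an ordinary titration. I will run one RNA aliquot at 2, 3 and 4 mM, holding nucleotides constant because they bind magnesium, and compare UMIs per nucleus at matched depth. If 4 mM does best, we will adopt it.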